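To study how broken replication forks are mended, you first have to break some. In frog egg extract, Cas9 nickase does that job. Stack up its target sites and you get more breakage, yet repair may never finish, probably because bound Cas9 blocks it. Strengthening the trigger of a process can cost you its outcome.

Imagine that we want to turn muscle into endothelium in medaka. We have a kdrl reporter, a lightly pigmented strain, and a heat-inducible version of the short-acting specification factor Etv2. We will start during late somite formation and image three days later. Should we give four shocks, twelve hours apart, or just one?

Here we would be stacking triggers in time. Shocks stand in for target sites, and converted fibers for completed repair. If four overshoot, we might declare medaka muscle unconvertible.

In zebrafish, that schedule does erase the ectopic reporter seen after one pulse, by an unresolved mechanism. For medaka it's only a suspicion, particularly as cultured human cells can convert during days of continuous ETV2. So start with one shock, and vary the age to find when muscle responds. Then compare one, two and four at matched starting and imaging ages, with heated siblings lacking the inducible gene. If you can sustain induction, test that too, with and without withdrawal.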